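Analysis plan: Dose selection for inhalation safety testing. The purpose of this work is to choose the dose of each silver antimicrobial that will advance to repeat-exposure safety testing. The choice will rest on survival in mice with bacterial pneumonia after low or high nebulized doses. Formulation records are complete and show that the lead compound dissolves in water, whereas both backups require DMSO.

The lead's dose will be selected from arms treated in sterile water. A universal DMSO vehicle could remove most of its high-dose benefit and make the low dose appear better, even after sham subtraction. Because the evidence for this is narrow, we will measure the interaction directly.

The backups will share the lowest DMSO percentage that keeps their top doses dissolved. Each vehicle will have a concurrent infected sham. Bridging arms will receive the lead in the DMSO vehicle at both doses, with the high dose retained if animals are scarce.

Benefit is defined as treated survival minus matching sham survival. At each dose, we will report benefit in DMSO minus benefit in water, with a confidence interval. We will compare shams and test a dose-by-vehicle term in a survival model, without treating nonsignificance as proof of no interaction.

If the lead's benefit depends on vehicle, compounds will be ranked only within vehicles. Any backup whose survival falls with dose will undergo airway-cell cytotoxicity testing and be considered for DMSO-free reformulation before its high dose is rejected.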